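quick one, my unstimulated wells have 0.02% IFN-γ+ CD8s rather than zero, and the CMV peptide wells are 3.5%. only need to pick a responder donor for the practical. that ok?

Yes, that's fine, use that donor. A background of 0.02% is normal for IFN-γ in CD8s, and you rarely get a true zero. Your 3.5% is 175 times that, a strong and perfectly believable CMV response that students will see easily.

For the practical, use the same batch of cells and peptide if you can, with the same stimulation conditions. Collecting 10,000 to 20,000 CD8 events will give roughly 350 to 700 positives, against a handful in the unstimulated well. Keep that control so students can set their gate, and save today's files as a backup in case anyone's staining fails.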